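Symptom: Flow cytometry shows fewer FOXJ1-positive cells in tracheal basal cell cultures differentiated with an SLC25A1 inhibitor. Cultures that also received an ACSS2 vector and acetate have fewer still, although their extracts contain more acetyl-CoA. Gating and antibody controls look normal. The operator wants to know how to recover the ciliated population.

Likely cause: Acetate-derived acetyl-CoA does not reliably replace the citrate-derived supply, and this bypass can further suppress ciliation. Separate pools are suspected but unproven, and extracts cannot resolve them.

Remedy: Stop escalating acetate. Introduce SLC13A5 so that citrate can enter, then compare inhibited cultures with and without citrate. Verify that intracellular citrate increases and recount FOXJ1-positive cells, anticipating only partial restoration. Check for harm from the bypass by giving ACSS2 and acetate, singly and together, to vehicle and inhibitor cultures. The failed bypass does not exclude an acetyl-CoA mechanism.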